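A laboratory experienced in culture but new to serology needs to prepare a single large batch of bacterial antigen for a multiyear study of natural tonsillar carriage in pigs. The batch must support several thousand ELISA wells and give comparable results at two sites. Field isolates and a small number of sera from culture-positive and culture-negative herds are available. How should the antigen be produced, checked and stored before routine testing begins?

Assuming a conventional culturable bacterium, use a clarified sonicate. First compare small preparations from several isolates and choose whichever best separates the herds' sera. If related commensals cause cross-reactions, try a surface extract or purified antigen.

Grow from a frozen seed stock, avoiding pig serum, which the conjugate would detect. Wash, inactivate, confirm killing, sonicate and pool everything. At 5 µg/mL and 100 µL per well, 10,000 wells need 5 mg, so make at least 20 mg.

Measure protein, record an SDS-PAGE profile and set the coating concentration by checkerboard. Store single-use aliquots near 1 mg/mL at −80°C in two freezers.

Both sites should test the same blinded panel before starting, share conjugate lots and control sera, and report sample-to-positive ratios. Chart a weak positive to catch drift, and treat cutoffs as provisional until more herds are tested.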